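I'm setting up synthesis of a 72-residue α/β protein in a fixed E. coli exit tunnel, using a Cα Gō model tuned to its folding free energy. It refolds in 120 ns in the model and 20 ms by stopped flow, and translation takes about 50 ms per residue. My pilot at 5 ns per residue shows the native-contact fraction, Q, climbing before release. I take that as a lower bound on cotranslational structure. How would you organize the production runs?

Your pilot may actually overestimate the structure. Earlier residues have to diffuse away as new ones arrive, and at 5 ns they may be backing up in the tunnel, where being pressed together favors contacts. This can happen even if the protein would otherwise fold entirely after release.

Begin by preserving the ratio of synthesis to folding: 50 ms × (120 ns / 20 ms) gives 300 ns per residue. Next, clock how long released chains take to get out. If that is far longer than 300 ns, expect to need slower growth.

Spend most of your effort on running 300 ns alongside 3,000 ns, with roughly 50 independent trajectories apiece. Overlay mean Q versus length with confidence bands. For production, take the shortest interval whose curve is unchanged by a tenfold slowdown.

If the pilot lies above that curve, discard its early rise. Nobody can give you a universal cutoff, because the evidence is narrow and friction and tunnel shape probably matter. Counting tunnel residues at matched lengths will test for a backlog in your model, though it cannot show that real ribosomes have one.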